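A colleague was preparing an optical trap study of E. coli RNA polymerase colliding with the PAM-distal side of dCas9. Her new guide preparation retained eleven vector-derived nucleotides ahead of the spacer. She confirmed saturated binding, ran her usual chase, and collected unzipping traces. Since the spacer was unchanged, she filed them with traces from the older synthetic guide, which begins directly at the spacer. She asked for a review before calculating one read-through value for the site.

A guide with an unpaired 5′ tail makes a weaker barrier to PAM-distal transcription, even at saturated binding. The tail probably helps RNA separate from DNA as polymerase rezips the bubble. Pooling these traces could therefore overstate the site's read-through. She should analyze the preparations separately, correct each for occupancy and spontaneous loss, and remake the new guide without its leader. Evidence for the penalty is limited, so she should compare them under identical chase conditions. Strengthening the block would take an extension that pairs with the displaced strand, bridging the bubble.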